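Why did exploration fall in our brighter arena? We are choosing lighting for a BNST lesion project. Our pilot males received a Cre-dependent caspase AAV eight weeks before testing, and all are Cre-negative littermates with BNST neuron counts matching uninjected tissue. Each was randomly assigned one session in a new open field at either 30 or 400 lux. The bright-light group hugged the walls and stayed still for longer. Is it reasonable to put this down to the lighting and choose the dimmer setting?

It is reasonable, since bright open spaces are aversive to mice and commonly increase wall hugging.

The combination of caspase, BNST and eight weeks did make me check your genotypes. When GABAergic neurons there or in the central amygdala are actually destroyed, epilepsy can develop over that interval, and entering a new arena seems able to bring on an attack. Interpreting immobility then takes EEG and video during the session. However, your vector needs Cre, your mice lack it, and their neuron counts are normal. There is no ablation here to raise that concern.

Treat this as a straightforward randomized lighting experiment. Calculate center time, distance and immobile time for each mouse, with center time as the main outcome. Confirm on a few clips that the tracker works equally well at both light levels, then report group differences with confidence intervals. Choose 30 lux if it gives enough center exploration for a change in either direction to be detectable, and measure the illumination at the arena floor before each testing day.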